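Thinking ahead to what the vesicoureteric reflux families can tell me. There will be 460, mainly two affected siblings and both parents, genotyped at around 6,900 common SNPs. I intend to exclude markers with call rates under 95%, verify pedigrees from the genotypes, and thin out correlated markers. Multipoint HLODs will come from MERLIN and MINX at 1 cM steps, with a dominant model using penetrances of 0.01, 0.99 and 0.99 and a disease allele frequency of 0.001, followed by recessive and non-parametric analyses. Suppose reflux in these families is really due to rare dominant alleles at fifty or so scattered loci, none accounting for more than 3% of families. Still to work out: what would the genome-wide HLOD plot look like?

Your HLOD responds to excess haplotype sharing between affected siblings, so the question is how much excess one locus supplies. At 3%, it accounts for about 14 families. Those siblings share the transmitting parent's haplotype and share the other parent's at random, giving 75% sharing against the usual 50%. Across all 460 families, that raises the mean to about 50.75%, with a standard error of roughly 1.6 percentage points. Even your largest locus therefore shifts the statistic by only about half a standard deviation. Allowing for heterogeneity cannot rescue this, because a sibling pair contributes at most about 0.3 LOD and many unlinked pairs share just as much by chance.

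You might worry that the disease allele frequency of 0.001 is assumed. Changing it alters how confidently sharing is attributed to a single parental allele, so it can modestly change peak heights and fitted linked fractions. It would have to amplify the real signal several times relative to noise to matter, and it cannot create that information. Residual marker correlation could inflate sharing, but thinning and typed parents make that minor.

Expect a plot much like one with no linked loci: near zero over much of the genome, with scattered bumps, several above 1 and the tallest roughly 1.5–2.5. Probably nothing will reach genome-wide significance, and the highest peaks will not reliably mark true loci. Recessive and non-parametric analyses should be similarly unremarkable. Finding these genes would take sequencing with gene-level rare-variant tests, or large individual pedigrees.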